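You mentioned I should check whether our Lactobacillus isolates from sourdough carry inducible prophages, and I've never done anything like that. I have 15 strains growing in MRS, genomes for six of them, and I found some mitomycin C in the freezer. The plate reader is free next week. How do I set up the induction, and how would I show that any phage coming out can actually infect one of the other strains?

Run a mitomycin C dose series on all 15 strains, then test the supernatants against every strain. First put the six genomes through PHASTEST or geNomad, since strains with intact prophages are your likeliest positives.

Grow cultures in MRS at their usual temperature, often 30 °C, to an OD600 of 0.1 to 0.2. Add 0, 0.1, 0.25, 0.5, 1 and 2 µg/mL mitomycin C, in duplicate across two plate runs, and read every 15 minutes overnight. Look for growth followed by a fall in OD, as a plateau alone may just be toxicity. Mitomycin is toxic and light sensitive, so handle it as a cytotoxic and replace it if even the top dose does nothing.

Repeat the best doses in 10 mL, spin, filter at 0.45 µm and neutralize to about pH 6.5. Spot 10 µL of tenfold dilutions onto each strain in 0.5% MRS top agar with 10 mM calcium chloride. Include medium with mitomycin as a control.

Individual plaques that you can pick and propagate again prove infection, whereas bacteriocins and acid give clearing that simply fades with dilution. If spots clear without distinct plaques, retry in 0.3% agar, since a softer gel may make tiny plaques large enough to see. Plaques may be turbid, and finding no host is common because related prophages confer immunity. In that case, PCR on DNase-treated filtrate or electron microscopy can still support particle release.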